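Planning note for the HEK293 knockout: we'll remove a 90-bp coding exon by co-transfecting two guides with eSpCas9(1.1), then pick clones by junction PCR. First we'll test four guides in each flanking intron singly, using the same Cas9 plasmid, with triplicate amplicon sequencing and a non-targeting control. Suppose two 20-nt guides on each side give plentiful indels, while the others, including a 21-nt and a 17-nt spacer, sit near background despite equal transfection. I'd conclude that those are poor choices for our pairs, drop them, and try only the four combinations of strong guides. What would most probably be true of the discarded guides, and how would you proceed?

Could the weak results be technical noise? Triplicates, a control and equal transfection make that unlikely. Could chromatin or a HEK293 sequence variant block a site? Either could affect an individual guide, though strong neighbours argue against a closed region.

What about the spacer lengths? Wild-type Cas9 often tolerates an extra 5′ G or truncation to 17 nt. Does eSpCas9(1.1)? Much less well. Its mutations weaken its grip on the displaced DNA strand, so cutting depends more on a full, matched guide. I think length probably explains the 17-nt failure. It plausibly explains the 21-nt failure too, especially if the extra base is mismatched. Those sites might cut well with wild-type Cas9 or matched 20-nt spacers.

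Does that undermine the decision? No. The screen used the same enzyme as the deletion will. The claim is only that these constructs are poor choices for these pairs.

Could a guide cut well but leave few indels? Precise repair can hide cuts. But a restored site gets cut again, so mutations usually accumulate. I would not expect a strong partner to rescue a guide sitting near background. And two good guides per side are already enough.

So the discarded guides are most probably poor cutters with eSpCas9(1.1) as built, and I am fairly confident that dropping them loses little. I would go ahead with the four strong combinations and pick clones by junction PCR. I would confirm that chosen clones lack the exon on every allele, since HEK293 often carries extra copies. Because removing 90 bp preserves the reading frame, I would also establish that the protein or its function is lost before calling them knockouts.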